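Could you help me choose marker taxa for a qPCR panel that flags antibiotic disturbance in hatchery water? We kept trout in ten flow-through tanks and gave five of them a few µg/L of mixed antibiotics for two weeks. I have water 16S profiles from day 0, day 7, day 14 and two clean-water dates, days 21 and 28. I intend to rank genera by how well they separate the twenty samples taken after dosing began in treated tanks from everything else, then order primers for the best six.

Before ranking anything, establish on which dates the treated water actually differs from same-day controls. Water can lose the shift within a week of washout while fish skin stays altered, and low doses can take two weeks to show. Up to three quarters of your positives might resemble controls, diluting real markers and favouring genera peculiar to individual tanks.

1. Using only the tanks chosen for marker selection, calculate Bray–Curtis dissimilarities at equal read depth.
2. Run PERMANOVA within each date, permuting whole tanks. Chance R² averages 1/(n−1), or about 0.11 for ten tanks.
3. Compare treated-to-control distances with control-to-control and baseline distances.
4. Accept day 14 as disturbed once divergence is confirmed. Leave day 7 out unless it is clear.
5. Label days 21 and 28 "no detectable disturbance" unless excess divergence remains, omitting ambiguous sets. Record exposure separately.
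6. Rank genera with these labels, then check in independent tanks that the markers rise and fade with the shift.

The timings rest on limited evidence, so let your own distances decide. A negative panel will not establish that the trout have recovered.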